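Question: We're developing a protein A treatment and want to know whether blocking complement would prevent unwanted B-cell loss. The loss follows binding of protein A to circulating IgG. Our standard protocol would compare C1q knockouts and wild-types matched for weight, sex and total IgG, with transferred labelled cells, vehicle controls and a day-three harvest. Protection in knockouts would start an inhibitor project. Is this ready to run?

Best answer: You're using an animal that has always lacked a protein to predict what blocking one of its activities will do. Removing a component often impairs other processes that lean on it, so the mutant overstates the activity you had in mind. Cell biologists meet this with ATG2A, where mutations intended to stop it moving lipids can also loosen its hold on membranes, leaving the cause of failure ambiguous.

Your mice supply both the candidate effector and an ingredient of the agent. Growing up without C1q may change their IgG enough to weaken the complexes. They would look protected, and you could fund an inhibitor that protects nobody with ordinary antibodies.

Amend the protocol so that both genotypes get identical IgG before challenge. Your matching doesn't achieve that, because the same total can contain quite different proportions of effective subclasses. Give 1 mg of polyclonal human IgG intraperitoneally the day before transfer, using one batch for treated and vehicle mice alike. Don't substitute a monoclonal, which risks fatal reactions. Keep unsupplemented groups if numbers allow. Expect the apparent protection to disappear with added IgG, and count it as evidence for targeting C1q only if it holds up.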